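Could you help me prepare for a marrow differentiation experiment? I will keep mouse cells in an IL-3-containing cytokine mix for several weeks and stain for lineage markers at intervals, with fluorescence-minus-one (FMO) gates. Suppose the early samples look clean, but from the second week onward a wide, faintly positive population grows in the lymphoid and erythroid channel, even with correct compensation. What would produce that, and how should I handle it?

Add an isotype tube at every harvest, and let it set the gate whenever it is brighter than the FMO. Make it exactly like your full stain, but exchange the antibodies in that channel for controls with matching isotype, fluorochrome and concentration.

Mast cells build up in long-term IL-3 marrow cultures and can bind antibodies regardless of specificity, giving the pattern you describe. Your FMO cannot warn you, because the antibodies that would bind are missing from it. Why the cells do this is unresolved. Granules, Fc receptors and other surface sites are all candidates, and I would not assume that Fc block prevents it.

Follow the mast cells with FcεR1α in a separate channel alongside CD11b/Gr-1, and report lineage-negative cells with and without FcεR1α. Heparin can reduce the binding if you need that, but you would have to titrate it and verify that real staining survives.

Draw the boundary above the isotype tube's faint population, and make sure fresh marrow positives remain beyond it, since weak true signals can be lost. If the isotype reproduces your faint population, do not report that population as differentiation.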